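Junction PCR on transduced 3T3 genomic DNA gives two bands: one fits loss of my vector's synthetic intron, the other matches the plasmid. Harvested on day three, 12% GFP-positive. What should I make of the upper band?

The upper band is intron-containing DNA, but at day three it could easily be plasmid carried over in the supernatant, so I'd exclude that first. The other real possibility is provirus made from genomes packaged before the intron was spliced out. The lower band suggests that at least some spliced as intended, which sequencing will confirm.

The quickest check is a PCR for plasmid backbone, such as the ampicillin resistance gene, on the same DNA. Also digest an aliquot with DpnI and repeat the junction PCR, provided the upper amplicon contains a DpnI site. DpnI cuts bacterially methylated plasmid but spares reverse-transcribed DNA. Include untransduced DNA spiked with a little plasmid to show that digestion worked.

If the band disappears, it was carryover, and treating future supernatants with Benzonase (about 50 U/mL for 30 minutes at 37°C) will reduce it. If it survives, or the result is ambiguous, retest after 10 to 14 days of passaging, when plasmid and unintegrated viral DNA should have diluted out.

A persistent band points to integrated, unspliced vector. If the retained intron blocks GFP, your 12% underestimates transduction, so compare sorted positive and negative cells. Measure the retained fraction by qPCR or ddPCR before redesigning the splice sites, because endpoint PCR favors the shorter product.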